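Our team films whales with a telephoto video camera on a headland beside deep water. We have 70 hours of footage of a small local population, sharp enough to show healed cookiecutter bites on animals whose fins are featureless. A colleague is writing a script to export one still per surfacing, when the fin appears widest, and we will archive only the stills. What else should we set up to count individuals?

Change the export rule before deleting any footage. The fin appears widest at broadside, which suits its silhouette, but bite hollows can be plainer from a diagonal view. One still also misses skin exposed earlier or later in the roll. Both losses can give a whale two identities.

Have the script export candidates throughout each surfacing. Save the clearest for each animal, side, body region, and angle, including faraway or finless stills with readable detail and clear views of unscarred whales.

Give each still two grades, with low numbers better. The body grade is focus (1, 4, or 9) plus contrast (1, 3, or 9). The fin grade adds angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). A perfect diagonal still earns an excellent 2 for the body but a poor 12 for the fin, so never filter scars on the latter. Ask two reviewers to agree on multiple marks, including a conspicuous one.

The diagonal advantage rests on limited observation. Step through clips of recognizable scars to learn your camera's angle and range limits.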